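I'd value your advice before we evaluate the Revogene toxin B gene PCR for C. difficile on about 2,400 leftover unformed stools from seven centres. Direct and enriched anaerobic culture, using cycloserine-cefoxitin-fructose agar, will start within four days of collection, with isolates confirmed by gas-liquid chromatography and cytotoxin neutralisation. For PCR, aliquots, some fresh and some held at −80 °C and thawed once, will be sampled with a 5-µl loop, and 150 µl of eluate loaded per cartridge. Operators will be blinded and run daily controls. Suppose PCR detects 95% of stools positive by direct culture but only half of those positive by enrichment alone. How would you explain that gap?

Let's start with what puts a stool in each group. Direct culture is positive when there are enough viable organisms to give colonies from a small inoculum. Enrichment can grow up just a few spores, so stools positive only by enrichment are already selected for low bacterial load.

Now we follow those organisms into the PCR. The loop holds roughly 5 mg of stool, and only part of its eluate enters the cartridge. At an illustrative 100,000 organisms per gram, we pick up about 500. At 1,000 per gram, we pick up about five, before dilution and processing losses. Dead cells add some DNA, but many enrichment-only stools will still sit near or below the detection limit, where a positive call is partly chance.

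Could freezing create the gap by damaging DNA or changing its release? It would have to remove a large share of the available target, and DNA generally survives storage at −80 °C and a single thaw well. It might tip a few borderline specimens either way, but it is unlikely to explain 45 percentage points. We can confirm that by comparing fresh and frozen aliquots within each culture group. The wait before culture could also kill vegetative cells, but spores survive four days well. Any stool moved into the enrichment-only group that way should keep its DNA, which would tend to narrow the gap.

So we would explain the result by organism load: PCR finds nearly all stools with enough toxigenic C. difficile to grow directly, while enrichment reaches below its detection limit. We would expect later amplification in the enrichment-only stools that are detected, and scant growth among the direct-culture positives that are missed. We should report sensitivity against both direct and combined toxigenic culture, remembering that some low-load positives represent carriage, so a missed culture positive is not necessarily missed disease.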